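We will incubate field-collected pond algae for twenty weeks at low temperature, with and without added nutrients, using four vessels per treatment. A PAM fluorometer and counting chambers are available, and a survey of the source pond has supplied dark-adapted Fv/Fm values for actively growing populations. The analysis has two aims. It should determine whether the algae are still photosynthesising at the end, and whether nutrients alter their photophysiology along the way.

A quick verdict that the algae are active because Fv/Fm matches the pond survey could misclassify vessels with no measurable electron transport. Long-incubated cells can retain a ratio around 0.5, since it expresses only the potential efficiency of their remaining fluorescent photosystem II. Small error bars would not expose the mistake. Our primary outcome will therefore come from rapid light curves.

Measurements will begin on day zero and continue weekly before being spaced out. Every sampling will follow this sequence.

1. We will dark-adapt aliquots for fifteen minutes and determine Fv/Fm as (Fm − Fo)/Fm.
2. The same aliquots will pass through nine ascending irradiances lasting 20 seconds each, chosen to saturate freshly collected material.
3. Fluorescence before and during each saturating pulse, F and Fm′, will give Y = (Fm′ − F)/Fm′. At irradiance E, relative electron transport will be rETR = 0.5 × Y × E, taking each photosystem to receive half the light.
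4. Detectable responses will be modelled as rETR = E/(aE² + bE + c), and rETRmax = 1/(b + 2√(ac)) will be expressed relative to day zero. Other samples will be scored as undetectable, without fitting, once filtered water and active algae have verified the instrument.
5. We will count pigmented and unpigmented cells and note collapsed cells and chytrid fungi. Retained pigment will not qualify a vessel as active.

A vessel will count as photosynthesising only if transport is measurable. Nutrient effects on photophysiology will be tested only at such time points, where Fv/Fm remains a useful stress indicator. If a curve is missing, we will report persistent variable fluorescence and make no claim of activity.

The evidence is too limited to predict whether or when these algae will show the mismatch, so we will plot both measures over time. Vessels that lose transport will be returned to favourable conditions and remeasured for at least a week to distinguish dormancy from death.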